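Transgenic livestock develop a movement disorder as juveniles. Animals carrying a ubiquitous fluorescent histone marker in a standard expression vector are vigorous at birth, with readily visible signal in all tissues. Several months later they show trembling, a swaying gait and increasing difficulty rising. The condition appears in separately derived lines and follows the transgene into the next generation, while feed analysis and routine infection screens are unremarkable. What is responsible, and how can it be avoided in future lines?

The likeliest cause is chronic overexpression of the histone fusion, damaging the nervous system. In pigs, this takes the form of axonal degeneration in brain and cord. Standard vectors use strong promoters such as CAG or CMV and often integrate in multiple copies, whereas most native histone production is tied to DNA replication. Neurons cannot dilute the excess by dividing, so gradual accumulation could explain a healthy birth and later decline.

Recurrence in independent lines argues strongly against insertional damage, and inheritance argues against cloning artefacts. The construct is therefore clearly implicated, although the role of dose is an inference and no safe threshold is known.

The main alternative is toxicity from the fluorescent protein or another cassette component, such as the selection marker, though pigs tolerate CAG-driven free GFP. Healthy animals expressing comparable levels from the same vector without the histone would be the quickest evidence against that alternative. Also examine brain, cord, nerve and muscle to locate the lesion, and compare tagged with native histone by western blot across ages. Earlier onset in higher expressers would support a dose effect.

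For future lines, match the label to the job:

- For chromosome imaging throughout the body, knock promoterless IRES-H2B-eGFP into the 3′ untranslated region of beta-actin (ACTB), preserving its stop codon and polyadenylation signal. In pigs, this gives lower but ample signal and healthy breeding animals. Keep the line heterozygous, as tolerance in homozygotes is unknown, and validate it afresh in other livestock. Alternatively, make the histone fusion inducible or restrict it to the tissue of interest.
- For only identifying or counting cells, use a monomeric fluorescent protein with a nuclear localisation signal, or a cytoplasmic one, because it leaves chromatin alone.
- For work in culture, label cells after harvest.

For designs other than the ACTB knock-in, insert one copy at a characterised locus such as ROSA26, and remove the marker and backbone. A safe site does not prevent toxicity from the protein itself. Choose the dimmest usable line, and follow it into adulthood with gait scoring and neuropathology before expanding. Good fibroblast growth cannot establish safety for neurons.

Meanwhile, stop breeding affected lines, report the phenotype to your welfare committee, and agree humane endpoints with your vet before animals become unable to rise.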